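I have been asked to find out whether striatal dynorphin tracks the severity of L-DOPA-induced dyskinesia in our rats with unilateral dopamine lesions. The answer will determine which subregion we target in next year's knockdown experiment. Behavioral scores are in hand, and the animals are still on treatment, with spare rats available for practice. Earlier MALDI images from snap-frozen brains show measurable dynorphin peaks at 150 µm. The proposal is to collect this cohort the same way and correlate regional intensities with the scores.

I must heat-stabilize these brains at 95 °C while they are fresh, before any freezing. Otherwise each intensity will reflect both the dynorphin present in life and how much escaped peptidases after death. Even quick freezing leaves those enzymes able to restart when a section thaws. Because losses differ between regions, we could aim the knockdown at wherever dynorphin happens to survive best.

My order of work is as follows.

1. I will bring the conductive stabilizer to temperature before each decapitation.
2. I will put the whole brain into the holder, evacuate it for good thermal contact and choose the structure-preserving setting for fresh tissue.
3. Heating will start within sixty seconds of decapitation, at the same delay for every rat. The cycle will run for the full time the instrument sets for that thickness.
4. I will then freeze the brain and keep it at −80 °C until sectioning.
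5. Before committing the scored cohort, I will try this on spare rats alongside snap-frozen controls. For each region, I will divide dynorphin A(2–8) intensity by dynorphin A(1–8) intensity. I want more parent and less fragment, since a rise in both could simply mean better sensitivity.
6. I will image matched sections from the cohort at 150 µm, apply root-mean-square normalization and correlate each rat's regional intact-peptide means with its score.

Many intact peptides should give about two to six times more signal, although the evidence for that range is slim and my pilot will be the better guide. Somewhat flatter, drier tissue with small holes is a fair price at this resolution. Much finer imaging would need a morphology test first.

If we add derivatized dopamine on neighboring sections, I will normalize to a sprayed deuterated standard with matching derivatization chemistry, because root-mean-square scaling leaves suppression artifacts there. I would not expect heating to boost dopamine itself.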